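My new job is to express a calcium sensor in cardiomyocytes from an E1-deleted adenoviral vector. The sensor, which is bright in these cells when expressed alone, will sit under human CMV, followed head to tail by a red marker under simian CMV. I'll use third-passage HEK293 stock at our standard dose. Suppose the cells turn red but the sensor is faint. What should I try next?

A sensor unsuited to heart cells is the obvious suspect, but it works there alone. What differs here is that it lies between two homologous sequences pointing the same way. As a genome multiplies, such sequences can fuse into one, discarding the interval. That would leave a hybrid promoter running my marker. I would mistake missing DNA for poor expression, and raising the dose would mostly add marker-only vector.

The promoters' modest identity, about 61%, won't protect me. Human and simian CMV can all but erase an intervening gene by passage three, probably by recombining at short conserved tracts.

So my next move would be to cut purified vector DNA and parental plasmid side by side, releasing the sensor gene as a separate fragment. A weakened sensor band relative to the backbone, plus a new band of the predicted size, would indicate deletion. I would then rebuild with human CMV and the unrelated EF1α promoter, use different polyadenylation signals, and repeat the digest at my working passage.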